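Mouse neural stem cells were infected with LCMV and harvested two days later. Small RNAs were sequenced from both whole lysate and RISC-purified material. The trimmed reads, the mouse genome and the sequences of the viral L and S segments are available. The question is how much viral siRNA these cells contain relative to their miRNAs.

Start from what produces a short viral read. Dicer yields products near 22 nt on both strands, and likely examples concentrate at segment termini. Viral 5′ ends also yield abundant, apparently largely Dicer-independent fragments bearing a non-templated G. These peak at 20 nt, extend to 21 nt and survive RISC purification. In either library, therefore:

21–23-nt viral reads = candidate siRNAs + G-bearing end fragments.

Length and position overlap, so the extra base must separate the terms. End-to-end alignment discards such reads or treats the G as a mismatch. It follows that you should align locally to host plus complete viral segments, allow three soft-clipped bases, include them in read length and count multimappers once. Flag reads starting at any terminus with the extra G, which reverse-strand records show as a trailing C.

With T total and F flagged viral reads of 21–23 nt, and M host miRNA reads:

Abundance = 1,000,000 × (T − F) ÷ M.

The subtraction is an inferred precaution that may remove true siRNAs, so also report 1,000,000 × T ÷ M. Without a peak near 22 nt on both strands, call the remainder candidates only.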